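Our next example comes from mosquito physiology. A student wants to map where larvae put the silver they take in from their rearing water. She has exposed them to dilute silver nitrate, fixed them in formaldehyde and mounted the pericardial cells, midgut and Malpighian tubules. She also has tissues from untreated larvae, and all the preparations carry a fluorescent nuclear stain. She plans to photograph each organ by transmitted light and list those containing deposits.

Before she calls any organ negative, she should ask whether she could see the silver if it were there. In fixed fruit fly garland cells, inclusions can be so weakly yellow that brightfield barely shows them. Around ten seconds of ultraviolet turns them brown for good. Notice the trap: if she browses the nuclei with UV, whichever organ she lingers on may look richest.

We cannot assume mosquito tissues respond the same way, so she tests spares of each. She photographs them, gives mercury-lamp light through the DAPI cube, and photographs again at totals of five, ten, twenty and forty seconds. Untreated larvae should yield no new brown granules. Deposits that start dark will gain little.

If they do darken, she picks the shortest time that completes the change in all the tissues. She then finds each field in brightfield, records the nuclei with one brief standard exposure, delivers the timed dose and takes her brightfield picture. Every field gets this, blank or not, with identical optics and no overlap. Her map will show where deposits are visible, but their shade will not give her a concentration.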